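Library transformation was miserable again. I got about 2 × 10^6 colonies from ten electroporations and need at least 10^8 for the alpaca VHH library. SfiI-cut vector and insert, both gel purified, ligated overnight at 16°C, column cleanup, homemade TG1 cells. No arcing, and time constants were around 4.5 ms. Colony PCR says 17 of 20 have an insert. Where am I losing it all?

My best bet is the homemade TG1 cells, since a normal time constant says nothing about competence. Electroporate 10 pg of pUC19 alone, and again mixed with your usual amount of cleaned ligation, alongside a ligation-only control.

- If pUC19 gives much below 5 × 10^9 per µg, fix the cells. Harvest at OD600 0.5, keep everything ice cold, concentrate about 500-fold and use them that day, or buy library-grade TG1.
- If the cells are good, suspect the DNA ends. UV exposure during excision can cost orders of magnitude, so use blue light. Run some ligation on a gel, and if it is mostly unligated, repeat the SfiI digests at 50°C and use fresh ligase buffer. Your 85% insert rate only describes the molecules that worked.
- If little DNA survives cleanup by Qubit, elute twice with warm water. If the ligation suppresses pUC19, heat inactivate it and add a column wash.

For the next attempt, ligate 5 to 10 µg of vector with a threefold molar excess of insert. Use 200 to 500 ng per 50 µl of cells, add warm SOC immediately and recover for an hour at 37°C.

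Pilot one cuvette first. At 5 × 10^6 colonies, twenty will get you there. If good cells still fall short, lengthen the primer tails outside the SfiI sites to improve cutting.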